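A circle of cloned environmental DNA sometimes carries two unrelated inserts and two copies of the cloning vector. Short-read assembly merges the identical copies, so the inserts can pass for one, credited with the genes of both. Whenever a method cannot resolve joined units, it reports too few, each holding too much.

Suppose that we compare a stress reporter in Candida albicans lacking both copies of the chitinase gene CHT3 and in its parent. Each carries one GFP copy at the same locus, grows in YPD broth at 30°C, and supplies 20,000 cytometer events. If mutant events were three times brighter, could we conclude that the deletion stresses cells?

That conclusion equates an event with a cell. In YPD, this mutant's daughters stay attached, so a chain, like the double clone, pools its members' contents under one entry. Three ordinary cells could look like one stressed cell.

Better sequencing can untangle the clone afterwards, but these chains are best prevented, since sonication may not break them. The defect depends on growth conditions: it appears in broth at 30°C and 37°C, but has not been evident on nutrient-poor Winge agar at 30°C. Grow both strains there for 24 hours, restreak for 14 hours, and harvest directly into PBS. The evidence is qualitative, so confirm separation by microscopy, then gate singlets and compare brightness, reporting the result as one for plate-grown cells.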